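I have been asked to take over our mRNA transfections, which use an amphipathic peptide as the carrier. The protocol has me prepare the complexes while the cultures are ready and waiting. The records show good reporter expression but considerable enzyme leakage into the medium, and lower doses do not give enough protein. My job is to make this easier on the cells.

I should mix a batch now and leave it at 4 °C for a month. My instinct says fresh is best, but identical ingredients need not mean identical toxicity. WRAP5 complexes can lose most of their harshness over one to three months and still express well, perhaps as free peptide disappears. That knowledge is narrow, so I need to check our system. I'll reserve ingredients for a fresh control and put both ages on the same plate and blot. Less leakage with enough protein means I switch. If both vanish, I'll suspect lost material.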